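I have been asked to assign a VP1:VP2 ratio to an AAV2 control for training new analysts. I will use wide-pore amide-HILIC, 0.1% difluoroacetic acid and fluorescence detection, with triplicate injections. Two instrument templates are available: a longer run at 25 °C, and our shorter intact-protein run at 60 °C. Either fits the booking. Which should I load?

Both identify similar molecules from one property, their travel time. Whatever coincides in that property gets read as the thing expected. On blots, the independently made protein FRNK passes for a fragment of focal adhesion kinase because it has the right size and binds the same antibody.

In my trace, overlapping VP1 would pass for VP2, and trainees would be graded against a falsely low ratio.

For AAV2, heat is known to cause that overlap. At 60 °C the ratio can roughly halve, even with three visible peaks and agreeing triplicates. I will load the 25 °C template, keep the gradient shallow, and check that the valley between VP1 and VP2 approaches baseline before assigning a value.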